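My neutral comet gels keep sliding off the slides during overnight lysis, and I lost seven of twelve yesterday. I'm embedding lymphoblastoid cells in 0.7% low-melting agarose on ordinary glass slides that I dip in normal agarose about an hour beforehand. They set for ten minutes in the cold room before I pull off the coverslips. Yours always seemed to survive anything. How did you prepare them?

The likeliest problem is that your base coat hasn't dried completely. Agarose grips glass once it has dried to a thin film, and an hour often isn't enough. Here is how I'd prepare them:

- Clean the slides with ethanol and let them dry. Dip them in hot 1% normal agarose in water, wipe the backs, and dry them flat overnight, or for a couple of hours at about 50 °C. They keep for weeks in a dry box.
- Mix one volume of cells with about nine of low-melting agarose at 37 °C. Keep the final concentration at 0.7 to 0.8%, since cell suspension can dilute a 0.7% stock enough to weaken it.
- Spread about 75 µL under a 22 mm square coverslip and set for 20 to 30 minutes on a chilled metal tray. Slide the coverslip off sideways, because lifting loosens the gel.
- Lower the slides flat into lysis solution, without rocking or pouring liquid over them.

Test a few cell-free slides overnight before using more samples. If they still lift, score the glass around the gel area before coating, or use commercial comet slides. Those are particularly useful if your lysis is at 37 °C, which is harder on adhesion.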